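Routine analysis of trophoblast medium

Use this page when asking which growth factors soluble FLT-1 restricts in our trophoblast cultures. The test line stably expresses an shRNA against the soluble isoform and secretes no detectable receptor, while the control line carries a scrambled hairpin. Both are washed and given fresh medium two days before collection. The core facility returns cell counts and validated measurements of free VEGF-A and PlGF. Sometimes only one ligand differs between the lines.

1. Proceed without a displacement assay. That check matters when an antibody blocks the receptor, since it may free one ligand and leave another bound. Here, knockdown has removed the soluble receptor itself.
2. Divide each concentration by the cell count, because denser cultures secrete more.
3. Report knockdown-to-control ratios with confidence intervals from independent cultures, so that readers can distinguish a small effect from noise.
4. Record an unchanged ligand as showing no detectable response to receptor loss. Either a small bound pool or rapid clearance could explain this.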